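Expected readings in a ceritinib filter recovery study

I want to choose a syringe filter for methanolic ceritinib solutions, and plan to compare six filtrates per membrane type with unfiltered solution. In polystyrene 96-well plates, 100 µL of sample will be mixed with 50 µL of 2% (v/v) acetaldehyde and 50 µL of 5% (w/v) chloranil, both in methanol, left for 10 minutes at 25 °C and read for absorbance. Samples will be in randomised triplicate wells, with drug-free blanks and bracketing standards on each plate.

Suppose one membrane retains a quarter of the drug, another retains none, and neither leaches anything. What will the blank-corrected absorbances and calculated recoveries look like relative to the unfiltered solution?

Were you to choose the wrong filter despite good blanks and standards, one suspect would be unequal reaction time, since the colour may still be changing at ten minutes. To hide a 25% loss, though, one membrane's wells would need a third more colour per unit of drug. Even with colour rising linearly, that means consistently waiting over three minutes longer. Your randomised positions spread dispensing and reading delays across all groups, so timing should add modest scatter with little bias.

The other suspect is the chloranil. It is sparingly soluble in methanol, so expect a nominal 5% preparation to be a saturated solution over undissolved solid. Transferred particles would scatter light, but that would show up as high, erratic blanks, and using the clear supernatant avoids it. The less visible question is whether enough dissolves to keep the drug limiting. At a rough 1 mg/mL, each well receives about 200 nmol, against about 18 nmol of ceritinib for an illustrative 100 µg/mL sample, with acetaldehyde in far greater excess. A shortage severe enough to compress the difference would also flatten your bracketing standards, which share the same reagent, so it is unlikely to pass unnoticed.

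With clear reagent and samples in the standards' linear range, the retaining membrane should give about 0.75 times the unfiltered blank-corrected absorbance, or about 75% recovery. The other should match the unfiltered solution, at about 100%. For example, an unfiltered reading of 0.80 would correspond to roughly 0.60 and 0.80. Six filtrates each should separate them clearly, and you can choose the non-retaining membrane on that basis.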